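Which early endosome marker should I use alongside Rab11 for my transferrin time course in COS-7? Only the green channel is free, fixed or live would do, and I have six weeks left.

Use an EEA1 antibody with an Alexa Fluor 488 secondary on fixed cells. It needs no transfection, so it won't alter trafficking, and you can validate it within a week.

- Choose a different host species from your Rab11 antibody. Mouse clone 14 from BD at about 1:200 is a good start alongside rabbit anti-Rab11.
- Pulse transferrin for 5 minutes and chase for 0, 5, 10, 20 and 30 minutes.
- Fix in 4% PFA for 15 minutes and stain with 0.05% saponin throughout.
- Take z-stacks, since COS-7 early endosomes can crowd around the Rab11 cluster.

If you need live tracking, use dim GFP-Rab5 after overnight expression. I'd skip GFP-2xFYVE, which sequesters PI3P and may disperse the Rab11 cluster even when cells are dim and transferrin release looks normal.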